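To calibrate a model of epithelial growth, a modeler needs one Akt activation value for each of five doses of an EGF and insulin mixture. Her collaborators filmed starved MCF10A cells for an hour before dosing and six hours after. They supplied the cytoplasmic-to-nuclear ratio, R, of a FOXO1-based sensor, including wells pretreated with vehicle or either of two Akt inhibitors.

R reflects nuclear export relative to import, whatever drives it. Stimulation adds sustained Akt-driven export plus an Akt-independent component lasting about an hour. Fully inhibited cells therefore rise briefly before falling, and calibrating on early peaks would exaggerate Akt's contribution.

Because inhibition leaves only the second component, dividing the inhibited median change from baseline by the vehicle change estimates its share at each time. Once that quotient stays near zero for both drugs, the response is attributable to Akt. Choose one such window across doses, perhaps 90-360 minutes, and give the model baseline-subtracted median R.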